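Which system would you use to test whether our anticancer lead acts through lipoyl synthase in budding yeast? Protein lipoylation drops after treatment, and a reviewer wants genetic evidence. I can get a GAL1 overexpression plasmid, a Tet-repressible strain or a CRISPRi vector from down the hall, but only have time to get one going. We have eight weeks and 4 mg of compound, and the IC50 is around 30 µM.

I'd use the Tet-repressible strain, assuming it controls LIP5. It gives adjustable knockdown on respiratory medium, where yeast needs lipoylation to grow.

1. In weeks 1 and 2, titrate doxycycline from 0 to 10 µg/mL in glycerol/ethanol medium, including doses below 0.1. Predeplete overnight and find a level that lowers lipoylation on a blot but barely slows growth.
2. In weeks 3 to 5, test eight twofold compound dilutions from 240 µM, with and without knockdown, in three independent runs. Include the parent with doxycycline, which can affect mitochondria. You are looking for a lower IC50.
3. In weeks 6 to 8, blot for lipoylated Lat1 and Kgd2, and check that knockdown doesn't equally sensitize cells to antimycin A. Measure aconitase too, since general iron-sulfur damage also lowers lipoylation.

At a molecular weight of 400, you have 10 µmol, enough for over 1,000 wells of 100 µL across that range. Recheck the IC50 first if it came from glucose cultures.

Selective sensitization supports action through Lip5, though it doesn't prove binding. Skip lipoic acid rescue, because yeast uses external lipoate poorly.

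Choose CRISPRi if the Tet strain would need building. GAL1 comes last because it needs galactose, and extra Lip5 may not acquire its clusters, making a negative result uninformative.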